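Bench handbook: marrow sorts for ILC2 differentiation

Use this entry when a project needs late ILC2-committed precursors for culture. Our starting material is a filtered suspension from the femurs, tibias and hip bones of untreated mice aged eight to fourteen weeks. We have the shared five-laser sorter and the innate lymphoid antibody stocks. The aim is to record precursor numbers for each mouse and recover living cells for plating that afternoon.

1. Gate live singlets and reject cells bearing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119. This clears away other lineages.

2. Take CD127⁺ CD135⁻ events. This retains the ILC pathway while excluding CD135⁺ lymphoid progenitors.

3. **Leave α4β7 ungated, but record it.** This choice matters most for recovery. Expression drops as IL17RB comes on, so the traditional positive gate loses most late precursors.

4. Record CD25 without selecting on it. Around 5% of ST2⁺ ILC2s are CD25⁻ and would contaminate a sort that relied on CD25 to remove them.

5. Select ST2⁻ IL18Rα⁺ events. Committed precursors still carry IL18Rα, which is lost only once ST2 is present. A negative or low gate would throw them away.

6. Count and collect PD-1⁻ IL17RB⁺ events. The PD-1⁺ IL17RB⁻ cells are uncommitted progenitors (ILCPs), and the double-positive cells are early committed precursors.

7. Verify boundaries against fluorescence-minus-one controls, because small shifts distort rare counts. ILCPs provide positive references for PD-1 and IL18Rα, while ILC2s provide them for ST2 and IL17RB.

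8. Compare α4β7 histograms for all three fractions, expecting bright ILCPs and dim late precursors. Backgate any proposed extra gate to learn its cost, since even the α4β7 loss is not precisely known.

9. Stain a separate aliquot to confirm that T-bet and RORγt, which indicate other ILC fates, are absent. Do not stage by GATA3 alone, as it is already high in ILCPs and dips somewhat in late precursors.

10. Plate on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml to test potential. Expect predominantly CD25⁺ ICOS-high ILC2s on day five.

This scheme has a limited evidence base, and claims about individual cells' commitment need clonal assays. Revalidate it for inflamed mice, other species or other tissues, including lung, where the similar population is less securely identified.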